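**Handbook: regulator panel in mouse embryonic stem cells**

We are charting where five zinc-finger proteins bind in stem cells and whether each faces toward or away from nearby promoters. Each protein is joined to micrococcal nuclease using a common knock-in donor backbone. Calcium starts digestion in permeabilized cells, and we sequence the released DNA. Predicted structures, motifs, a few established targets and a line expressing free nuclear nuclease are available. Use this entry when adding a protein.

1. Put about 33 mostly hydrophilic residues, 3×FLAG included, between protein and nuclease. An eight-residue spacer looks more precise, but may tighten nothing and can silence a fusion, probably by keeping the enzyme off the DNA.
2. Attach it to whichever end the structure places nearer the DNA. Switching ends can change whether cutting is one-sided, whereas trimming need not. Expect that an intervening tail or domain may spread cuts over both flanks.
3. Pilot every line by comparing established targets with random regions. Our default comes from sparse yeast evidence and needs retesting in mouse cells. If an expressed fusion is inactive, extend the spacer before doubting binding.
4. Stop the digest used for site calling at about 30 seconds. Longer incubations add peaks with poor motifs whose meaning is disputed, so verify those independently, for example by ChIP-qPCR.
5. Scale end counts by genome size over mapped fragments, and subtract the identically scaled free-nuclease track to account for accessible chromatin.
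6. Judge facing at strong, strand-aligned motifs, since weak ones can hide asymmetry. Record balanced flanks as unresolved and consider retagging the opposite end.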